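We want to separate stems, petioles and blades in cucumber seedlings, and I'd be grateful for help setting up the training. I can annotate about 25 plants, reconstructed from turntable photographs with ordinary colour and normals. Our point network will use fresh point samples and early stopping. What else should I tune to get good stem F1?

Your photographs become thousands of points, but only 25 plant shapes. In small training sets of young tomatoes with many colour channels and normals, light coordinate jitter barely helps, while unrealistic jitter of 4-11% of height adds about 0.15 to stem and petiole F1 over no augmentation. Don't count on that gain in cucumber. Keeping your pipeline, compare Gaussian jitter with standard deviations of 0, 1% and 8% of height over several seeds. Refine around 8% if its validation lead exceeds the seed spread, and confirm on untouched plants. Otherwise, try 2-4% before settling for light jitter.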